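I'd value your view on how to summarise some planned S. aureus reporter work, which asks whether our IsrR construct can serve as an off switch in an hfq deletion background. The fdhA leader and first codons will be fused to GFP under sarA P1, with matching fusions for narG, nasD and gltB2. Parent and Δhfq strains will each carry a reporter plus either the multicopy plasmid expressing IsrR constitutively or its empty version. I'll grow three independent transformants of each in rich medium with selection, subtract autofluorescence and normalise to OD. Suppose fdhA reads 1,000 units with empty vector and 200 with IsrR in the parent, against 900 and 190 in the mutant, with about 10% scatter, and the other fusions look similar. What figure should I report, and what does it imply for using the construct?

The useful quantity is repression within each background, since this cancels the small difference in starting expression. The parent gives 1,000/200, or 5.0-fold, and the mutant gives 900/190, or 4.7-fold. With 10% scatter on each reading, each ratio carries roughly 14% scatter, so the two are indistinguishable.

Starting at the source, IsrR can be degraded, bind native targets or pair with the reporter. Multicopy expression could supply enough to overcome poorer stability or pairing without Hfq, concealing a role at natural levels. That would matter for a claim about endogenous regulation, but the question concerns this construct, tested at the dose at which it will be used. Hfq is also generally dispensable for sRNA regulation in S. aureus, so the result is unsurprising.

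Further along, reporter mRNA that escapes pairing is translated, and GFP must mature before being counted and divided by OD. An effect of IsrR on growth, oxygenation or sarA P1 activity could alter that number. It would have to approach fivefold to explain the result, which is implausible in comparably grown cultures with matched vectors and selection. Autofluorescence has been subtracted and IsrR is present throughout growth, so the remaining signal mostly represents continuing translation rather than GFP left from before repression.

The figure to report is about 4.7-fold repression of the fdhA fusion in Δhfq (roughly ±0.7, a 79% reduction), beside 5.0-fold in the parent (80%), with the other three fusions listed individually. The construct works without Hfq, with no detectable loss of effect, and can be used as planned under these conditions. Its off state retains about a fifth of the original expression, so it suits applications where a fivefold knockdown is sufficient.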